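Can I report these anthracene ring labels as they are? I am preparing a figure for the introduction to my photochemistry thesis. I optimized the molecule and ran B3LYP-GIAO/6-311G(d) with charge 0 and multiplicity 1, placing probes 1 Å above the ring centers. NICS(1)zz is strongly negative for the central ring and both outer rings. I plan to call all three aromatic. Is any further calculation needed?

You can report them as aromatic. Extra work is warranted for the lowest triplet of a small acene, where unrestricted B3LYP overstates antiaromaticity by roughly 10–30 ppm and can mislabel a nonaromatic ring. There you would use CASSCF-GIAO or compare against UHF. Your job has multiplicity 1, so it describes anthracene's closed-shell ground state, and that triplet bias does not arise. Ordinary B3LYP-GIAO is adequate for these labels, and strongly negative values have their usual meaning. Give the state, functional, basis and probe height in the caption, and use the figure.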